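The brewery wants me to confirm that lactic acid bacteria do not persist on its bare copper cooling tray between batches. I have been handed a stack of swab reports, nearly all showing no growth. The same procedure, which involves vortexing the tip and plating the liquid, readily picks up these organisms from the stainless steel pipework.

Declaring the tray clear could overlook recoverable bacteria. Copper-injured cells probably die during swabbing but recover when pressed onto gel, so contact counts can be 100–1,000 times higher despite near agreement on steel. Whether these organisms behave that way needs checking. I will use both methods on separate, equal areas of each metal, matching timing, agar and incubation and plating all the liquid. For each, G = mean log10(contact) − mean log10(swab), and G(copper) − G(steel) estimates the copper effect. Blank swabs make it a lower bound. I will judge persistence from the contact plates.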